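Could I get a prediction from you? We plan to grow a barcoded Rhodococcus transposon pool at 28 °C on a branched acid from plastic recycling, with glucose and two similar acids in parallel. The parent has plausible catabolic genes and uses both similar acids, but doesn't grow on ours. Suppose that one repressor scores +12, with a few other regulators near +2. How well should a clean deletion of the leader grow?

I can't tell from that score, because it would come from a race in which nearly everyone stands still. Against such a background, even a crawling mutant multiplies its share enormously. And when each competitor carries one change, the ranking says nothing about what two changes would do.

Your nongrowing parent sets that background, so a +12 deletion could give a barely cloudy tube. You might then abandon a usable pathway, having overlooked a +2 regulator that probably keeps another stretch of it shut. The evidence for such partners is one repressor pair in one bacterium, so in Rhodococcus this is a suspicion to test.

The leading deletion may not suffice, and a second may be needed even though it does nothing alone. List every regulator with fitness above 1 and a t-score above 4 on your acid. Favour those that score strongly on the similar acids but not on glucose, especially beside catabolic genes that score negatively in the same condition. In your first round, make in-frame deletions of the leader, the best-supported partner and both together. Compare their lag, rate and final density with the parent's in replicated curves on all three acids, and keep the double only if it beats the singles.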